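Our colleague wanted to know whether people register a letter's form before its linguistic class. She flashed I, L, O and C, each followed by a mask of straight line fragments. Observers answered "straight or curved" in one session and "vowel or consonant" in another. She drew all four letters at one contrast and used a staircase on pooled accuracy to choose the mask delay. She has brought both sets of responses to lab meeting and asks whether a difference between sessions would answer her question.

It would not answer it yet. Line fragments may hide I and L better than O and C. An observer who sees no letter could then say "straight" and usually be right, whereas the same experience says nothing about vowels. Her staircase fixes only the average, so form could win with no processing advantage.

She should first measure how detectable each letter is. That takes a present/absent pilot with half the trials blank, the mask's position jittered, and letters interleaved over delays from chance to ceiling. For every observer, letter and delay, she should calculate d′ = z(hit rate) − z(false-alarm rate) from the shared blanks and bootstrap confidence intervals.

Where letters differ at intermediate delays, she should thicken or brighten the weak ones, or change the mask, and retest. If straight and curved letters are seen with probabilities a and b, guessing can add up to (b − a)/4, which must be small beside her expected effect. Both sessions should then use those letter settings. Since matching has little direct testing behind it, she should retain a detection block and inspect errors by letter.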